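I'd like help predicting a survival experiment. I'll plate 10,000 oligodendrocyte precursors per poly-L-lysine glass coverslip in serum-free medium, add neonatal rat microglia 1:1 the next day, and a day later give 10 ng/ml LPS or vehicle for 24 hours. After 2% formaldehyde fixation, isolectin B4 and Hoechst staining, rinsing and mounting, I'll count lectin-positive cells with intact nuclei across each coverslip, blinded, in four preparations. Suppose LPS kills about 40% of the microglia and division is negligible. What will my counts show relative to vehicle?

Your LPS coverslips should have about 60% as many lectin-positive cells with intact nuclei as the vehicle coverslips. If roughly 10,000 microglia attach and survive with vehicle, expect roughly 6,000 with LPS.

Isolectin B4 labels both resting and activated microglia and leaves the oligodendrocyte precursors essentially unstained. Microglia that die will either detach and be rinsed away, be engulfed, or remain with condensed or fragmented nuclei, and your scoring excludes them in each case. With negligible division, nothing replaces them or inflates the vehicle count.

A count of remaining cells would overstate death if LPS also made living microglia let go. For that to matter, a sizeable share of survivors would have to detach specifically in the treated wells. Microglia adhere strongly to coated glass, yours have had a day to settle, and LPS generally makes them spread and adhere more firmly. They are also fixed before the staining and rinsing, and routine handling losses apply to both groups. Detachment of live cells is therefore unlikely to shift the result appreciably.

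Counting the whole coverslip protects you from any clustering after activation. Express each LPS count relative to the vehicle count from the same preparation, since plating efficiency will vary. The four ratios should scatter around 0.6, reflecting the 40% of microglia killed.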